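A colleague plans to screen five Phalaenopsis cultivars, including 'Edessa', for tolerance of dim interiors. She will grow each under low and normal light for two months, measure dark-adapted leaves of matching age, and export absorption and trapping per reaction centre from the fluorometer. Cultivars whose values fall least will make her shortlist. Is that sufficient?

Those exports assume photosystem II units share no excitation. In 'Edessa', estimated sharing rises in low light, and correction can turn lower trapping into higher trapping. Other cultivars need checking.

From fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), she should calculate:

W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
VJ = (FJ−F50)/(Fm−F50)
C = (WE−W)/[VJ×W×(1−WE)]

She should then multiply each trace's fluxes by its own 1 + C and repeat her tests. Since neither version is known to be truer, she should shortlist cultivars that qualify both ways and mark the changed rankings as model-dependent.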